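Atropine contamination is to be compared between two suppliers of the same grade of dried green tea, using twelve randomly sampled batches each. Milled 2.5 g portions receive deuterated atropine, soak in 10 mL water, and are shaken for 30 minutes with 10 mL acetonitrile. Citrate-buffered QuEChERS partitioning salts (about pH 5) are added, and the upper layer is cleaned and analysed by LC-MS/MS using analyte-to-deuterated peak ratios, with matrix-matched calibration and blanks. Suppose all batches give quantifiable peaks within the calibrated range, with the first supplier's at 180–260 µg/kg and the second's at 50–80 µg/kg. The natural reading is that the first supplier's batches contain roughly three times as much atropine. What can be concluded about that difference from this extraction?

A real threefold difference would give the reported peak ratios, so the issue is whether this extraction could give them from equally contaminated teas.

The partition is the first suspect. Atropine has a pKa near 10 and is almost entirely protonated at pH 5, so some may remain in the aqueous layer, and more may be lost during cleanup. However, the deuterated standard is added before either step and has essentially the same chemistry. Losing half of the dissolved atropine would also lose half of the standard, leaving the ratio unchanged. Poor recovery could make the peaks too small to measure, but every batch is quantifiable within the calibrated range. Differences in ion suppression are likewise corrected by the nearly coeluting standard, while matrix-matched calibration and blanks address response and background.

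The standard cannot correct for native atropine that never leaves the plant particles. To explain the result, though, the second supplier's tea would have to release only about a third as much of its atropine, consistently across twelve batches. Both teas are the same grade, milled, hydrated and shaken for 30 minutes in aqueous acetonitrile, which readily dissolves atropine salts. That leaves room for modest differences in release, but no credible route to a threefold one.

Sampling could also mislead, because contamination often comes from scattered weed fragments that a 2.5 g portion may catch or miss. That would produce erratic, overlapping results, whereas twelve random batches per supplier fall in two narrow, separate ranges. Even the closest values, 180 and 80 µg/kg, differ by a factor of 2.25, and the range midpoints differ by about 3.4. Finally, ordinary achiral chromatography counts both hyoscyamine enantiomers as atropine, but that definition applies equally to both suppliers.

The extraction therefore supports the natural reading, and the comparison should go ahead as planned. On these results, the first supplier's batches contain roughly three times as much atropine as the second's.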